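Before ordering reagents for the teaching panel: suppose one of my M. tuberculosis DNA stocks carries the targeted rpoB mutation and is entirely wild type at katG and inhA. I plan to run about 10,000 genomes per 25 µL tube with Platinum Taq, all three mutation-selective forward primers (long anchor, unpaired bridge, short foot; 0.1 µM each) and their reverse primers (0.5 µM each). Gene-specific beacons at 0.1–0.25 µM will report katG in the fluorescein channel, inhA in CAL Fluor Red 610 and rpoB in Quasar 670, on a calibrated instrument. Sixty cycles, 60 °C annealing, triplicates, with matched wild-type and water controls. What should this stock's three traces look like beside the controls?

I first check what runs out. Each forward primer supplies 2.5 pmol, about 1.5 × 10¹² molecules, or roughly 27 doublings from 10,000 genomes. Inefficient initial priming by the short foot adds several cycles. The rpoB reaction then exhausts its own forward primer, but even its excess reverse strand consumes only a small share of typical dNTP supplies, so the other assays remain viable.

Could cross-talk fake a second mutation? The beacons recognize unrelated sequences, so primer dimers should stay dark. The dyes emit near 520, 610 and 670 nm, and calibrated leakage should be around a percent or less, appearing as a faint shadow of the rpoB curve. Mismatched priming on wild type is real, but roughly a thousandfold or more weaker, giving a delay of at least ten cycles.

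I expect one early, strong Quasar 670 curve, at roughly cycle 28–35, well ahead of the wild-type control in that channel. Fluorescein and CAL Fluor Red 610 should resemble the wild-type control, staying flat or rising late, roughly beyond cycle 42–45. Water should stay flat throughout. Late signals matching wild type are background, so the stock reads as mutant at rpoB only.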